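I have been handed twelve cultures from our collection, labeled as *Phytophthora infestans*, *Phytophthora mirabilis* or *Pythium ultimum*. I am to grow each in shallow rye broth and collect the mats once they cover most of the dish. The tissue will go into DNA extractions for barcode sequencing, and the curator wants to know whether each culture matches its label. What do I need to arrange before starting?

These species in this broth make me think about harvest stage. Their mats strip out nearly all the free amino acids by about 80% coverage and carry on growing, so a healthy-looking mat need not be well fed. If I were comparing metabolism or gene expression, I would harvest near 20% coverage and test the broth from every dish.

But the curator wants identities from DNA. A barcode reads the same whatever is left in the broth, and a bigger mat simply gives me more material. Judging the harvest by eye is right for this job, so my steps are ordinary ones.

1. I will inspect each stock for contamination and put a plug from a clean growing edge into a labeled dish of broth, handling one culture at a time. A duplicate dish will cover losses.

2. I will incubate them under our usual conditions and take each mat when it looks large enough. *Py. ultimum* should be ready first, and the harvest days need not match.

3. I will remove the agar plug, rinse and blot the mat, and freeze it until the whole set is ready.

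4. I will grind the tissue and extract DNA with our standard kit, staying within its tissue limit and including an extraction blank.

5. I will check the DNA, then amplify the ITS region and a mitochondrial cox marker alongside a no-template control. ITS alone does not reliably separate these two closely related *Phytophthora* species.

6. I will have the products sequenced in both directions, inspect the traces, and compare them with authenticated references. Any culture that disagrees with its label will get a repeat extraction before I report it.

Amino acid measurements would change none of these identifications. I will inoculate the dishes and harvest large mats as requested.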